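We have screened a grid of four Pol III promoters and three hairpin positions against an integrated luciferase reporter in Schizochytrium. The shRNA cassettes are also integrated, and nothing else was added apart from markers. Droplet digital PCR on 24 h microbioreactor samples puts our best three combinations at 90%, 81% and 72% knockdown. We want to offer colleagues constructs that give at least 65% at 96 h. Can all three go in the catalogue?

Convert the day-one scores into day-four estimates before applying your cutoff. Subtracting 20 percentage points gives 70%, 61% and 52%. The gentler alternative, dividing by 1.2, gives 75%, about 68% and 60%. Only your leading construct passes both ways.

Digital PCR counts transcripts precisely at the moment of sampling, but hairpin silencing in this host loses strength afterwards, even with promoters whose native output is steady. The lack of an RNA-dependent RNA polymerase (RdRP) may be responsible. Supplying one recovers something like 20% late in culture, which is the only basis for these rough conversions.

Allowing a judgement-based loss of 5–35 points, even your leader could drop to 55%, so hold the catalogue entries for now. Run three independent transformants per candidate alongside the reporter-only parent, sampling at 24, 60 and 96 h. Divide each normalised reporter count by the parent's at the same age and subtract from one. Rank on the late values. If none qualifies, compare your best cassette with and without fission yeast RdRP across a full run.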